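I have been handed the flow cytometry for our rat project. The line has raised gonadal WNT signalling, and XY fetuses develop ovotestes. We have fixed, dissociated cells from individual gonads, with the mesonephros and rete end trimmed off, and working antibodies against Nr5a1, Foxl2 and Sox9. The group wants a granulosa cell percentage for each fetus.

What else would land in my Foxl2-positive, Sox9-negative gate? In XY Znrf3 mutant mice, feminised supporting-like cells expand and seem to reach beyond the rete, so trimming may not protect me. Whether rats do this is uncertain.

I'll add Pax8 and gate against negative-control background, because the Foxl2-rich supporting-like cells should be dimmest. Then I'll express the original gate as a percentage of somatic cells, before and after removing its Pax8-positive events. No known marker separates these types cleanly, so my unvalidated gate gives only candidates until single-cell transcriptomes, clustered with matched XX and XY controls, establish the proportions.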